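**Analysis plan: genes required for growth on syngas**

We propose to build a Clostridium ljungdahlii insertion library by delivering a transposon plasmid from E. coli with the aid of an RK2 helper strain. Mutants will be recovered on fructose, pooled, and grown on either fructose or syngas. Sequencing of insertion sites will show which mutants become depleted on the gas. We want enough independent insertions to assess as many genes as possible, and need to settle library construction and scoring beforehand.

**Library yield.** Coverage depends on recovering transconjugants, which typically number a few per million recipients. Spreading a dilute mixture over newly made agar would shrink the library, since plate freshness and high volume each reduce yield in this mating at equal cell input. We will therefore pour all rich, antibiotic-free mating plates about two weeks early and apply about 100 µL to each, once it is well dried and anaerobic.

**Construction.** Each batch will combine the pellet from 40 mL of recipient (OD600 0.2–0.3) with 40 mL of donor and 10 mL of helper (OD600 0.2–0.5), the E. coli having been washed and reduced to 100–200 µL in anaerobic medium. Spread mixtures will dry during 12–20 anaerobic hours at 37 °C. Harvested cells will then be embedded in selective 1.5% low-melting-point agarose at about 37 °C.

**Scoring.** We will compare each gene's normalized insertion counts between syngas and fructose, leaving genes without starting insertions unscored. If coverage falls short, we will run additional batches on more aged plates at the same volume per plate.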